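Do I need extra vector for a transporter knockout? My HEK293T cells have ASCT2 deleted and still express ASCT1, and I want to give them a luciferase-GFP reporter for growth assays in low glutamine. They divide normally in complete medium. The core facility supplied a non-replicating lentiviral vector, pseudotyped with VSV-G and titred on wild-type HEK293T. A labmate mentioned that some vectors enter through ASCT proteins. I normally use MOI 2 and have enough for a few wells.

Transduce at your normal MOI of 2 and check GFP after about three days. Your labmate is thinking of envelopes such as BaEV, which relies mainly on ASCT2 in human cells. With only human ASCT1 available, its effective titre can be around a thousandfold below the label. Your vector carries VSV-G, which enters through the LDL receptor family and needs neither transporter. The knockout has therefore removed nothing that this envelope uses, and the wild-type titre is a reasonable guide. You do not need extra vector or a special pilot.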